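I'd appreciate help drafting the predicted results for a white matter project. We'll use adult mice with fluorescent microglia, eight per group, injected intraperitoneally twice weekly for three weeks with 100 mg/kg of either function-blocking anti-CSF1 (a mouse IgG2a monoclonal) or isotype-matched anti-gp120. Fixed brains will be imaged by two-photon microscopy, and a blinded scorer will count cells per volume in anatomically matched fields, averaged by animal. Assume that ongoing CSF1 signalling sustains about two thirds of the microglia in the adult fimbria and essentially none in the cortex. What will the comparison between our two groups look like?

The prediction depends on whether enough antibody reaches the brain, and for long enough, to remove the support that CSF1 provides. The blood-brain barrier is the obvious concern, since brain IgG concentrations are typically only around 0.1% of those in plasma. The dose is very large, however. As a rough estimate, 100 mg/kg twice weekly should sustain plasma levels of 1 mg/mL or more, giving about 1 μg/mL, or several nanomolar, in the brain. That should exceed both the local concentration of free CSF1 and the dissociation constant of a good blocking antibody. Exposure would have to be about tenfold lower, or the antibody rather weak, for most of the effect to disappear. Incomplete neutralization could trim the depletion, but is unlikely to hide it.

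Duration is the other consideration. A mouse IgG2a persists for days and is unlikely to provoke much of a clearing response in mice, so twice-weekly dosing should maintain the blockade. Microglia deprived of CSF1 receptor signalling die over days to a couple of weeks, so three weeks is adequate. Rebound would require the blockade to lapse, which should not happen if brains are collected within a few days of the last injection. Surviving cells can be maintained by the receptor's other ligand, IL-34, which the antibody leaves alone.

The predicted result is a marked, regionally selective loss. Anti-CSF1 mice should have roughly one third to one half of the control microglial density in the fimbria, with the two-thirds reduction being the expected limit at full blockade. Cortical density should be essentially the same in both groups. A difference of this size should be clear with eight animals per group, and would support the conclusion that fimbrial microglia depend substantially on ongoing CSF1 signalling while cortical microglia do not.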